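## Clear samples can still be above the threshold

In phase separation assays triggered by cleaving a solubility tag, it is common to score droplets within an hour or two and treat clear samples as below the threshold. That inference is unsafe. Purified FUS prion-like domain can stay clear for about 10 hours after tag removal, then form droplets at around 12 hours. A monomeric light-scattering reading does not settle the matter either, because the freshly cleaved domain runs as a monomer even when loaded at a concentration that later condenses.

## Compare constructs at one late time

The following is a workable procedure.

1. Concentrate proteins with their tags attached in 50 mM Tris-HCl pH 7.8, 100 mM NaCl, 1 mM DTT and 1 mM EDTA.
2. Prepare a concentration series for each construct, reaching about 300 µM for weakly interacting ones.
3. Add 1 µM protease, load each sample into a chamber and seal it immediately, since evaporation concentrates the protein.
4. Confirm digestion in a separate aliquot, allowing about 30 minutes.
5. Incubate at 20°C and image every construct 12 hours after adding protease.

This gives apparent thresholds rather than equilibrium values, as condensation may still be developing.

## Why droplets come late

Nucleation has an energy barrier, so a supersaturated solution can remain clear, especially near the phase boundary. Slow nucleation is a likely explanation for the FUS delay. Alternatively, the sample may become able to condense only after oxidation, aging or water loss, in which case late thresholds would describe an altered sample.

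If your system differs or thresholds keep drifting, add a trace of preformed droplets to freshly cleaved protein at a concentration that later condenses, and compare it with an unseeded control over the first two hours. Prompt growth only in the seeded sample supports a nucleation barrier and justifies waiting longer, whereas seeds that fail to grow call for checking cleavage, oxidation and evaporation.

## Where this applies

The delay occurs in vitro at 20°C with FUS residues 1–212 released by HRV-3C protease. It is not universal: strongly interacting postsynaptic density proteins condense within 15 minutes of mixing. For other prion-like domains, full-length FUS or other conditions, treat the lag as unknown and 12 hours as a starting value.

By default, incubate sealed samples for 12 hours, compare all constructs at that same time, and report each threshold with its incubation time.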